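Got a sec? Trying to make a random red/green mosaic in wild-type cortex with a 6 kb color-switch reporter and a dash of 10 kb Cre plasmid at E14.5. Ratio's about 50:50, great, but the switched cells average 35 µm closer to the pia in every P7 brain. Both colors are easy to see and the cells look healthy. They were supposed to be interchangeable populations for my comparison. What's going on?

Your switch is probably selecting for birthdate through plasmid size. Smaller DNA seems to travel farther into tissue during the pulses, as in a gel. The 6 kb reporter would then reach older cells already leaving the ventricle, which settle deep and stay unswitched. The 10 kb Cre mostly reaches cells at the ventricular surface, whose later-born daughters settle nearer the pia. Scarce Cre could add to this, since recombination in a progenitor passes to its later daughters. A 50:50 ratio doesn't guarantee a random split.

I'd rebuild the Cre plasmid to match the reporter at about 6 kb with the same promoter, and check on an uncut gel that both are mostly supercoiled. Retitrate over a few threefold dilutions, and compare it with the current version in littermates. If the gap closes, the vector was responsible. An EdU pulse about a day after surgery checks birthdate, as it should label proportionally more switched cells. For a quick look now, plot depth by color in your existing sections. A deep fringe of purely unswitched cells would fit a missed early cohort.

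If the offset survives with size-matched Cre, compare cells at matched depths, with mouse as the replicate, and reverse which population carries your manipulation in half the animals. Depth matching can also salvage your current brains where the distributions overlap. I wouldn't treat the colors as interchangeable yet, because morphology and physiology both vary with depth in layer 2/3.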